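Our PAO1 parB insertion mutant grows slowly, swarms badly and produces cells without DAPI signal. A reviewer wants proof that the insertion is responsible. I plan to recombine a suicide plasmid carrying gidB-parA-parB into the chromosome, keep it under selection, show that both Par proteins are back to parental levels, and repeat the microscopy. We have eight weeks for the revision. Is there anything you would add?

Spend those weeks restoring the native locus. With the plasmid still integrated, even segregation may stay defective while both proteins look normal, and swarming may fail too. Put sacB on the vector now, isolate the integrant, and counterselect on sucrose. Use PCR and sequencing to find clones lacking vector, duplication and insertion. Compare parent, mutant, integrant and revertant under identical conditions, scoring motility and at least 5,000 cells each. Recovery in the revertant maps the defect to that region. Integrant failure is thinly documented, and this comparison also checks it in your strain.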